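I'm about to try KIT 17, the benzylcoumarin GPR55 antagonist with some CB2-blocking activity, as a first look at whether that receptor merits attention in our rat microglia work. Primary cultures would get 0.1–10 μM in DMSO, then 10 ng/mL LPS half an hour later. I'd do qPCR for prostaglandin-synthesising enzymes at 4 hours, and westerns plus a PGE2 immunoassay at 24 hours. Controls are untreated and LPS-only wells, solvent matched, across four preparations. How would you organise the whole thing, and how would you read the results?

I'd treat each preparation as one replicate and run every condition within it: untreated, LPS alone, and LPS with 0.1, 1, 5 or 10 μM KIT 17, all at the same DMSO concentration. I'd add top-dose compound alone and a viability reading at 24 hours. One plate gives RNA at 4 hours for COX-2, mPGES-1 and COX-1, and a parallel plate gives both supernatant and lysate at 24 hours. Normalise to a stable reference gene or total protein, and analyse with preparation as a blocking factor.

LPS should strongly raise COX-2, mPGES-1 and PGE2. If KIT 17 lowers mRNA, protein and PGE2 in healthy cells, it is probably reducing induction. Lower protein with unchanged mRNA suggests an effect on translation or turnover, or a transcriptional change that your time point missed. Lower PGE2 with unchanged enzymes points to enzyme activity or substrate supply.

That makes me wonder about endocannabinoid enzymes, since inhibiting monoacylglycerol lipase, for example, could reduce the arachidonic acid available for PGE2. But KIT 17 would have to inhibit it substantially at these doses, and nothing you've described suggests that it does. A simple substrate shortage would also tend to leave enzyme induction intact, which your blots would show. Since you are only deciding whether to look further, I wouldn't add enzyme assays now.

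The known CB2 activity already means that a hit needs confirming before you assign it to GPR55. That second round would use an unrelated antagonist such as ML193, a CB2-selective antagonist for comparison, and ideally GPR55 knockdown.

So go ahead with the experiment. A consistent, dose-dependent fall in PGE2 with preserved viability, especially alongside lower COX-2 or mPGES-1, makes GPR55 worth following up. A flat result despite good LPS induction makes it a lower priority for this pathway.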